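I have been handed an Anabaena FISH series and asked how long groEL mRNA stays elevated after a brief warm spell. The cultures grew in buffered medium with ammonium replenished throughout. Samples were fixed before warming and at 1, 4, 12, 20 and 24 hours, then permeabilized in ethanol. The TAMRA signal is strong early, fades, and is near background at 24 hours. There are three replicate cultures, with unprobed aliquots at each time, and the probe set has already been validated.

A blank at 24 hours in Anabaena makes me think about whether I need later samples. That matters when heterocysts are differentiating after nitrogen step-down. They can stop labeling for a while and then label again when older, probably because the new envelope temporarily keeps probes out.

These cultures had ammonium the whole time, however, which represses heterocyst formation. I am measuring vegetative cells, and they build no such envelope. I have no reason to add a second day or map a recovery, so I will analyze this as an ordinary decline.

1. I will confirm that all images share the same acquisition settings and that the bright early samples are not saturated. Excitation should be at 561 nm, with probe emission collected at 565–580 nm and pigment emission at 660–700 nm.
2. I will outline cells using the pigment image, so that cells with little probe signal are included, and subtract the cell-free background from both channels.
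3. From unprobed cells, I will calculate k as probe-channel intensity divided by pigment-channel intensity. Warming could alter pigments, so I will use the matching aliquot for each time.
4. For every probed cell, I will calculate corrected signal = probe channel − k × pigment channel. Small negative values will stay in, since removing them would bias the mean upward.
5. I will average within each culture and plot the three time courses. The culture is my replicate, because neighboring cells in a filament are not independent.
6. I will compare each time with that culture's value before warming, and estimate the mean difference and its uncertainty.

My report will place the return to baseline between the last elevated sample and the next one. The faint 24-hour images mean that the transcript has fallen to around the detection limit, and the series can end there.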